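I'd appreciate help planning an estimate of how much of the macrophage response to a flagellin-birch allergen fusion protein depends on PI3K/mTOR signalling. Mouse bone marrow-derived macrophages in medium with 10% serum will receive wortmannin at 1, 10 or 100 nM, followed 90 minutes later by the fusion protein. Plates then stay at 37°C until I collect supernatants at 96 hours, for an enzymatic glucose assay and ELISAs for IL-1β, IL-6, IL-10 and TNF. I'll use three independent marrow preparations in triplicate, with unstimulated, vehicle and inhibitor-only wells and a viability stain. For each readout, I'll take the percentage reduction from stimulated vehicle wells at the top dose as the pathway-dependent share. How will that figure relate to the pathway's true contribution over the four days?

Your supernatants reflect four days of glucose use and net cytokine accumulation, so the percentage only measures pathway dependence if inhibition lasts. A single dose of a durable inhibitor such as rapamycin could plausibly manage that, but wortmannin reacts with medium components and survives for roughly tens of minutes. Much will be gone before you add the fusion protein. PI3K already bound stays covalently blocked, but cells replace it over hours to a day or so, while the stimulus remains. Even a fully dependent response could then catch up and resemble an independent one.

Also, 100 nM wortmannin does little to mTOR directly, leaving its PI3K-independent inputs available. And because PI3K restrains some TLR responses, early inhibition can lower IL-10 while raising TNF or IL-6, giving you a negative share. Your vehicle and viability controls won't reveal pathway recovery.

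Your figure will most likely underestimate the four-day contribution, especially for glucose consumption, while early TNF release should be less affected by recovery. Use rapamycin for mTORC1 and a stable PI3K inhibitor such as pictilisib, sample at about 6, 24 and 96 hours, and confirm that phospho-Akt and phospho-S6 stay suppressed as appropriate. Normalise to viable cell number, since sustained inhibition also limits growth.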